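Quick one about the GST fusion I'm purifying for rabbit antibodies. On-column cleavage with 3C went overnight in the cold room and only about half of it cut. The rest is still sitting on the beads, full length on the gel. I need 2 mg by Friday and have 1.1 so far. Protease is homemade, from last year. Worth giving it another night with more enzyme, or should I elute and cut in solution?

Give it another night with more enzyme, preferably a fresh or borrowed batch. Half cutting suggests the site is accessible and last year's protease has lost some activity. Collect what's already cleaved, wash into cleavage buffer with fresh 1 mM DTT, and add three to five times as much 3C. Rotate it as a 50% slurry, since a settled bed mixes poorly.

Run a little of the beads and supernatant on a gel after three or four hours. If it has barely moved, elute with 10 to 20 mM glutathione at pH 8 and cut in solution while dialysing overnight, then remove the GST on fresh resin.

You need 0.9 mg from roughly 1.1 mg remaining, which is tight after losses, so start a backup culture today. Also ask whether the antibody facility needs it all on Friday, as 1.1 mg usually covers the priming injections and the rest can follow for boosts.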